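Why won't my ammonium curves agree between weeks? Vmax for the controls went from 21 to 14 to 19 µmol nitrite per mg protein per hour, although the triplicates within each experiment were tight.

Most likely your cells differ in activity from week to week. Triplicates from one suspension only measure assay precision, and a spread of about 20% around the mean is common between cultures. Ammonia oxidizers lose activity as the medium acidifies or ammonium runs out, while their protein stays put. Use a fixed inoculum, harvest at the same nitrite concentration in exponential growth, and keep the time from washing to assay constant.

Next I'd suspect the protein measurement, since one error there shifts the whole curve. Digest the cells identically each time and include a frozen reference aliquot. After that, check the nitrite calibration, temperature and buffer pH. The substrate is free ammonia, so 0.2 pH units changes its concentration by roughly 60%.

Your existing data may separate these. Compare the nitrite standard slopes, then see whether Km moved. A shifted Km suggests pH, whereas a steady Km points to cell activity or protein. If you saved pellets, measure their protein together, and if the gap survives, it is probably the cells.

Should some variation remain, run a full control curve with every experiment and express treatments relative to that day's Vmax. For the absolute value, report 18 ± 3.6 µmol per mg per hour (mean ± SD, three experiments), keeping the low week unless you find a fault.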